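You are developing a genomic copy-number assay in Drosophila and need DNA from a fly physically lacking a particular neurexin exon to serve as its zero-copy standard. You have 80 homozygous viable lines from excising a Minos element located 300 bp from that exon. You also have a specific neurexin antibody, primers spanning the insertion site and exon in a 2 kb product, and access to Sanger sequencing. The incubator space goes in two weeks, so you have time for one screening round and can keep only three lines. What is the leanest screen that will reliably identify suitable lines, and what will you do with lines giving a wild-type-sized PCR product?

Screening a few dozen excision lines for flanking deletions is a practice inherited from P elements, whose excision fairly often removes neighboring DNA. Minos does not share that property to a useful degree. In a repair-proficient background it usually leaves restored sequence or a footprint of a few bases, and sizeable deletions are rare. No repair-deficient background is stated, so all 80 lines may retain the exon.

The required lesion must extend 300 bp and then cross the entire exon. With both primer sites surviving, the 2 kb product would shrink by more than 300 bp, which an ordinary gel resolves easily. Because the lines are homozygous, no intact homolog masks the change. A wild-type-sized product therefore almost certainly contains the exon. A deletion exactly offset by inserted sequence is too improbable to justify sequencing these lines.

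A shorter product is only a candidate, since the deletion could run away from the exon or stop inside it. Sanger sequencing settles this within days. A missing product is ambiguous, as it could reflect poor DNA, a retained element or loss of a primer site. Amplifying the exon itself alongside an unrelated locus distinguishes these cases, and the primers can be ordered at the outset.

The antibody adds nothing to this decision. Protein can disappear while the exon remains, and an in-frame deletion can leave staining intact. The standard is defined by its DNA.

Run the spanning PCR on homozygotes from all 80 lines and discard those with wild-type-sized products. Sequence shorter products, and test blanks by exon PCR with an internal control. Skip the antibody. Keep up to three lines with confirmed absence of the whole exon. There is a substantial risk, probably better than even, that none qualifies, in which case keep none.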